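Staining for the protein RPA is meant to tell us how far meiotic yeast trim back their broken DNA, because RPA coats the exposed single strands. But it also forms clumps of unknown nature, even in mutants that cannot trim. Add up the brightness of the whole nucleus, and you should expect to overestimate trimming. Any sum exaggerates one ingredient if we forget the others.

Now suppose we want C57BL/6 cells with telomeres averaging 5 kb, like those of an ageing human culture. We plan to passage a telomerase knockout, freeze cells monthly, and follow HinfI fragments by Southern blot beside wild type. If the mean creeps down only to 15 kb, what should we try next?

Before you propose more passages, ask what that number adds together. The fragment is our whole nucleus, the repeats are the trimmed DNA, and the clumps correspond to subtelomeric DNA left attached by the enzyme. Mouse subtelomeres happen to have few restriction sites, and contribute roughly 10 kb. Our disappointing cells may already be on target. Even when they match a human sample on the gel, their repeat tracts are much shorter.

You can outline a clump in an image, but this surplus travels in the same molecule as the repeats, so we extrapolate. Take wild-type, early and late samples, quantify the DNA after digestion, and load it equally on one pulsed-field gel. Plot mean fragment length against total telomeric signal, and extend the line to zero signal. The length remaining estimates the subtelomere. Subtract it and report the corrected value with its uncertainty. If that uncertainty rivals the answer, measure the tracts by nanopore sequencing.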